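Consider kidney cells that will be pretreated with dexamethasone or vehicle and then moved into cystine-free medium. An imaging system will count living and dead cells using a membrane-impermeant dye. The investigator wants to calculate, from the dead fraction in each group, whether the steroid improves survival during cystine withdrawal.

Image both groups when death begins and again when it is widespread in the vehicle wells. The need for both follows from how deaths accumulate.

Let G be the dead fraction with steroid minus that with vehicle. Between two readings, the steroid group's dead fraction rises by S and the vehicle group's by V. Then:

G(late) = G(early) + S − V.

An early image measures neither S nor V. A positive early gap turns negative whenever V − S exceeds it, without any dead cell recovering. Likewise, the late gap alone cannot reveal the early one.

This sign change occurs with erastin in a human proximal tubular line, where dexamethasone makes G positive at 16 h and negative at 24 h. For cystine withdrawal it remains an open question, so choose times from the progress of death in these wells.

Fix the pretreatment, include cystine-replete and ferrostatin-1 controls, and calculate both gaps in three independent platings. If the sign holds, add an earlier time for protection alone, or otherwise a later one. Report the steroid's effect on survival as a separate G for every time imaged.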